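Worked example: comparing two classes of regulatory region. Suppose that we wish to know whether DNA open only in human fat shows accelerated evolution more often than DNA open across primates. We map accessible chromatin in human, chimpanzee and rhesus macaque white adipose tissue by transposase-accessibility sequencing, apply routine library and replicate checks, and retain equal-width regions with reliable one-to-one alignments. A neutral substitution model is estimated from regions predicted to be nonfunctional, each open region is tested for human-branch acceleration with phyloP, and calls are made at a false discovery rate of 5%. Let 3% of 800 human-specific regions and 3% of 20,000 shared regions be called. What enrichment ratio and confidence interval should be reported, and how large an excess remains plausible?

Report an enrichment ratio of 1.0, with a 95% confidence interval of about 0.67 to 1.5. There is no evidence of enrichment, although a relative excess of up to roughly 50% remains compatible with the data.

The counts are 24 of 800 human-specific regions and 600 of 20,000 shared regions. The standard error of the log ratio is approximately √(1/24 − 1/800 + 1/600 − 1/20,000) = 0.205. The limits are therefore exp(±1.96 × 0.205), or 0.67 and 1.49. Nearly all the uncertainty comes from having only 24 calls in the smaller class.

We might wonder whether another test of acceleration would give a different answer. It would probably change some borderline calls and the overall percentage. To change the ratio materially, however, it would have to favour one class over the other. Here both consist of equal-width, reliably aligned regions, judged against the same neutral model at the same threshold, so a generally stricter or looser test should move both rates together. Nothing in the design suggests that the equality is an artefact of choosing phyloP.

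Thus human-specific regions are called accelerated about as often as shared ones. At the upper limit their rate would be about 4.5% against 3%, equivalent to roughly 12 extra regions among the 800. A modest excess is still possible, whereas a doubling lies well outside the interval.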